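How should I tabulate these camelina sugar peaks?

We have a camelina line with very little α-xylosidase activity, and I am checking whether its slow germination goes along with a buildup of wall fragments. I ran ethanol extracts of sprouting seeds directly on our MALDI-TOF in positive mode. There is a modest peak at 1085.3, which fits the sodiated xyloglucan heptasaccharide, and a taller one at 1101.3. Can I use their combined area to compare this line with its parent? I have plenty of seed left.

Two different changes move a sodiated sugar up by a nominal 16 Da. Exchanging sodium for potassium adds 15.974, and gaining oxygen adds 15.995. Your taller peak could therefore be 1101.312, 1101.333 or both, and separating them takes resolving power above 50,000, beyond routine MALDI-TOF.

So don't combine the areas yet, or you may count a major oxidized product as unmodified sugar. Such oxidation can be substantial in germinating Arabidopsis seeds lacking α-xylosidase. Direct evidence is limited to that material, and the cause and role are unknown, so test your camelina as follows.

Make a fresh extract at 70% ethanol with no glycanase. Spin it, dry the supernatant and take it up in water. Put an unmodified heptasaccharide standard through the same procedure to see whether your handling oxidizes it.

Then get time on an LC system with high-resolution negative-mode electrospray. This matters most, because looking at [M−H]⁻ takes the metals out of the question. A size-exclusion column run in 50 mM ammonium formate with 0.1% formic acid is suitable.

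Plot both 1061.341 (unmodified) and 1077.336 (oxidized). Do likewise for every other expected sugar, such as 1223.394 and 1239.389 for one more hexose. A search of unmodified masses alone could miss your buildup.

If 1077 appears, fragment it. An ordinary 4-substituted reducing-end hexose loses 120 Da, so a 136 Da loss, giving 941, puts the oxygen on that residue. Look also for 131, 149 and 293, which support xylosyl branches, and the backbone fragments 647 and 353. Without good fragments, call it tentative.

Give each form its own column, normalized to a reference such as sucrose if that is steady between your lines. Molar ratios need standards, as the oxidized form may respond more strongly.

Meanwhile, respot with excess sodium. Potassium signal should fall relative to 1085, but a partial fall leaves a mixture possible. For now, tabulate 1085 as "putative sodium adduct" and 1101 as "oxidized sodium adduct, unmodified potassium adduct, or both."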